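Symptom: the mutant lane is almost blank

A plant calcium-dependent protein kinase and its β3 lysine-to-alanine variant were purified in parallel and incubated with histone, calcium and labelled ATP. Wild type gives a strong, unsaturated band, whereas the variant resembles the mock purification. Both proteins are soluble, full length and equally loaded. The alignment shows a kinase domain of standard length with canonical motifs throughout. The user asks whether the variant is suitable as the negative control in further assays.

This pattern arises because the β3 lysine positions the phosphates of ATP for transfer. Removing its side chain leaves most kinases with very little activity, so the lane shows roughly the same background as the mock.

The substitution is less dependable in divergent kinases, particularly DYRKs with altered conserved motifs or large inserts in the catalytic core. Such an enzyme can keep around half its activity, even when the mutant acts as a dominant negative in cells, although how often this happens is unknown. In that setting, the control has to be selected by assaying several different mutants.

Here the domain has a standard length and canonical motifs, so the ordinary interpretation holds. The mutation has worked, and equal loading of soluble, intact protein rules out missing enzyme as the explanation.

Accept the variant as the negative control, with no further mutagenesis. Use it at the same concentration as wild type, keep reactions within their linear range, and continue to subtract the mock signal when quantifying bands.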